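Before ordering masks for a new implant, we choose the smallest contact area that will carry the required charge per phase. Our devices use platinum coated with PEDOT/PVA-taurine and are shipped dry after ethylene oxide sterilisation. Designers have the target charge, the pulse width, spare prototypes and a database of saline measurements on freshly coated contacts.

Size contacts from the charge injection limit of sterilised, fully rehydrated prototypes. Fresh values probably run high, producing undersized contacts.

1. Dry, sterilise, aerate and rehydrate your own prototypes, since existing evidence is scant.
2. Apply balanced biphasic pulses at the intended width, because preserved storage capacity does not guarantee pulse performance.
3. Increase current until end-of-phase cathodic voltage minus access voltage reaches −0.6 V against Ag/AgCl. Charge per phase divided by geometric area gives the limit.
4. Divide target charge by that limit for minimum area. Add margin and verify the finished contacts in tissue, where limits differ.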